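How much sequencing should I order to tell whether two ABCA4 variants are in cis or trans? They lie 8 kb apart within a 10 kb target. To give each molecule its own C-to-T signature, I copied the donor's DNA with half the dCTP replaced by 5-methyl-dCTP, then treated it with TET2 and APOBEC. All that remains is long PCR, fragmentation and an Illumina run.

Budget at least 100-fold coverage per template and ten templates per haplotype, since each carries roughly seven substitution errors. That makes 20 Mb the minimum, rising with every additional template amplified. Sequence unconverted DNA too, to restore the original bases.

Your phase call depends first on getting intact amplicons, though, so **put 5-methyl-dCTP in the remaining PCR as well**. With ordinary dNTPs, converted 10 kb molecules may barely amplify, and extra reads cannot recover the missing linkage. The analogue can rescue amplification and still pairs with G, preserving your signatures.

Use 100 µM each of dCTP and 5-methyl-dCTP, 200 µM of each other dNTP, and a long-range polymerase that accepts both template uracil and the analogue. Extend at 65–68 °C for 10–15 minutes. The evidence is qualitative and this ratio is only a starting point, so run an ordinary-dNTP tube alongside. Compare them on a gel between cycles 15 and 30, keeping the earliest adequate product.

After assembly, discard molecules that switch haplotype, then read both variants from each consensus.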